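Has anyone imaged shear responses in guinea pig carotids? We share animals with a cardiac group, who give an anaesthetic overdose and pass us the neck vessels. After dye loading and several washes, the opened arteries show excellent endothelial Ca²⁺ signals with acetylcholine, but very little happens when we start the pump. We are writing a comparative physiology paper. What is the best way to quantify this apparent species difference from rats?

You could end up publishing a drug effect as a species difference. Find out exactly what the cardiac group injects. In rat carotids, one pentobarbital formulation, Pentoject, can all but erase flow-evoked Ca²⁺ activity, even after washing. Another, Euthatal, preserves it. Your acetylcholine signal cannot exclude this, because flow seems to work through the endothelium's own acetylcholine release, which bath application bypasses.

This evidence comes from a single laboratory and is not established for guinea pigs. Excipients are a possible but unproven explanation. You can settle your own case as follows.

1. Obtain a few animals killed without barbiturate. Rising CO₂ is the default in rats, but agree its suitability and fill rate for guinea pigs with your veterinarian. Confirm death by an approved method that leaves the neck intact, such as femoral exsanguination.
2. Write down the method and every drug for each animal, with the brand, manufacturer, batch and excipients of any pentobarbital.
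3. Compare these arteries with those from animals given your colleagues' exact product. This is the decisive step, and it needs repeating if they switch products.
4. Keep both sets in fresh physiological saline with 5 mM glucose and 2 mM pyruvate. Rat responses peak about a quarter lower without pyruvate.
5. Start with agonist-free flow at 2–2.5 dyn/cm², repeating after 20 minutes. Use shear = 6ηQ/(wh²), where η is viscosity in poise, Q is flow in cm³/s, w is channel width in cm and h is the fluid gap above the cells in cm. That stimulus should recruit almost all cells in a rat carotid.
6. Apply 100 nM acetylcholine separately and report both responding percentages. If neither stimulus works, look for damage or inadequate loading.

If flow works only in the barbiturate-free tissue, change your supply. If it fails in both sets, verify perfusion before arguing for a species difference.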